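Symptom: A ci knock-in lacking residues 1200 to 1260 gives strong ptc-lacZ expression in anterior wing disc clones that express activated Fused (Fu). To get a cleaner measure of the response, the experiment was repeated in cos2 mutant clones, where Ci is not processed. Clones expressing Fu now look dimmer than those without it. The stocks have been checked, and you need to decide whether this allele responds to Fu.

Likely cause: The deletion removes the Fu site S1230. Without Cos2, activated Fu strongly stimulates Ci with intact sites, but it fails to stimulate, and often inhibits, variants missing a site cluster. This applies even to deletions that respond strongly when Cos2 is present. Removing Cos2 therefore changes the response you meant to measure. Cos2 probably helps Fu work through an incomplete set of sites, although the cause of the inhibition is unknown.

What to do:

1. Map the deletion against all reported Fu sites, including S218, S286/T294, S1230 and S1382, even those dismissed in cell culture. Predict from what is lost as well as what remains. Without Cos2, expect a fall of roughly one-third to two-thirds, or at best no change.
2. Make the knock-in the only Ci source, with a dose-matched wild-type control in every background.
3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. An activating deletion may already be near maximal in the clones.
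4. Compare smo clones with and without activated Fu, and do the same for smo cos2 clones. Divide clone reporter intensity by anterior-posterior border intensity in wild-type discs from the same experiment. Subtract activity without Fu from activity with Fu, and test the difference two-sided.
5. Confirm that Fu raises wild-type Ci activity in cos2 clones. Expect it to roughly double.
6. Stain full-length Ci to separate low activity from low abundance. Score anterior Engrailed too, since ptc-lacZ can saturate and Engrailed can repress ci transcription.
7. Compare the border with and without Fu kinase activity before calling the allele unresponsive.

Limits: Evidence for the reversal is narrow, resting on membrane-tethered Fu and baselines that retained smo, so keep your smo genotypes matched. Confirm the responsible site with point mutants, because deletions remove other things too. Do not extend the reversal to normal border signaling or vertebrate Gli proteins.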